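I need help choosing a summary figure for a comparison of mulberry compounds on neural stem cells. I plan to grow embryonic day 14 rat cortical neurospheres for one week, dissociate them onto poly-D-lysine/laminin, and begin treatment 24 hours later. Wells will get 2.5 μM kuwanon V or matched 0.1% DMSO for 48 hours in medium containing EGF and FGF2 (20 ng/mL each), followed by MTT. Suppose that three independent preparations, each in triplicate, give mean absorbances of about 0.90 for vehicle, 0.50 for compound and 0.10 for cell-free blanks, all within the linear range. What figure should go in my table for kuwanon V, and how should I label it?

I start with what MTT responds to, which is the total reducing activity in a well: the number of living cells multiplied by the activity of each. Subtracting the blank leaves 0.40 for compound and 0.80 for vehicle, so the signal has halved.

Would I see the same thing if kuwanon V didn't slow proliferation at all and simply poisoned the cells? I could, since losing half the cells, or halving their reducing activity, would give the same absorbance. Slowed growth is also sufficient, though. With a doubling time of roughly one to two days in EGF and FGF2, controls would expand about two- to fourfold, so missing one doubling would explain the result without any death. The dose is modest, but that doesn't establish that a lipophilic polyphenol is harmless. This ambiguity would matter for a column headed "proliferation inhibition" or "cell death", but it doesn't alter a comparison of MTT signals.

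I also wonder whether the compound could reduce MTT directly, as some polyphenols do, and hide part of the decrease. At 2.5 μM, against the usual MTT concentration of roughly 1 mM, it could supply very little formazan. Shifting the result by five percentage points would take 0.04 absorbance units, and I would expect less than that, particularly if the medium is changed before the assay.

I would enter 50%, calculated as (0.50 − 0.10)/(0.90 − 0.10) × 100, and label it "MTT reduction, % of vehicle control (blank-corrected; 2.5 μM, 48 h)". I would normalize each preparation to its own vehicle and report the mean ± SD with n = 3, noting the 0.1% DMSO and EGF/FGF2 conditions in a footnote. That figure stands as it is. Only if I wanted to attribute it to slower division would I add EdU labeling and a dead-cell count.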